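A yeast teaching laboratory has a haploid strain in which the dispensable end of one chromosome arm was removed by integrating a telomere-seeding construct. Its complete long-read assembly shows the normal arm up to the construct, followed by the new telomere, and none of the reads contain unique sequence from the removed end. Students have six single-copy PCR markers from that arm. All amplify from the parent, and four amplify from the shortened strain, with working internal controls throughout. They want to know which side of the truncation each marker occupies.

Assign the four retained markers to the centromeric side and the two missing markers to the removed end, using this strain alone.

The reasoning starts with what produces a band. A single-copy marker amplifies when its template exists anywhere in the cell. For a shortened arm, the available templates are the set P, lying between centromere and break, together with any set F of distal sequences that survived elsewhere. A positive result means that the marker belongs to P or F.

When a deletion arises by uncontrolled breakage and is characterized only by banding, F is unknown, since a small reattached fragment can escape notice. A proximal call then needs support from independent lines with more distal breaks, all of which must also retain the marker.

Here the sequence data define the junction and show no unique distal sequence anywhere in the strain. F is empty, so presence implies membership of P. Since P is intact and the controls work, absence implies a position beyond the junction. Further truncation strains could subdivide the two intervals, but they are unnecessary for deciding which side each marker is on.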